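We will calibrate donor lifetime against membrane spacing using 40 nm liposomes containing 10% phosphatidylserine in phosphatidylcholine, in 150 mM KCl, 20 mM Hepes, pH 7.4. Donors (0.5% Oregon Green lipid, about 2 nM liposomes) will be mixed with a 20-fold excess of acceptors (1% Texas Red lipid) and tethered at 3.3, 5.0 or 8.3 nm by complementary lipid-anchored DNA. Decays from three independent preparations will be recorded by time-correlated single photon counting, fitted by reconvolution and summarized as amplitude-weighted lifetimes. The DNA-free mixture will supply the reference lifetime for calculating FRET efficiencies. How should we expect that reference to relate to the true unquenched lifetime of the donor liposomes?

The DNA-free reference should be essentially equal to the unquenched donor lifetime, roughly 4 ns for Oregon Green, and we can use it directly to calculate efficiencies.

A 20-fold excess of acceptors might seem enough to quench donors without a tether, but what matters is how often the membranes lie within transfer range. At 40 nM, acceptor liposomes are roughly 350 nm apart, whereas the Förster radius is about 5 to 6 nm. For randomly distributed 40 nm liposomes, only about 0.6% of donors will have an acceptor membrane within 10 nm at any instant. Even in those pairs, only the dyes near the facing surfaces will transfer appreciably. Diffusion adds little, because a liposome moves less than about a nanometer during the excited state. Chance encounters should therefore shorten the mean lifetime by well under 1%.

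Substantial quenching would require the liposomes to stick together, and this composition gives them no reason to. Both populations carry negative charge from phosphatidylserine, and their hydrated phosphatidylcholine surfaces resist close contact. Although 150 mM KCl screens the charge, it does not normally aggregate such liposomes, and there are no divalent cations or proteins to bridge them. The acceptors may absorb a little donor light, but that lowers the count rate without shortening the decay.

For each preparation, we will calculate efficiency as E = 1 − τ(tethered)/τ(DNA-free), using the amplitude-weighted lifetimes. We expect the shortest lifetime at 3.3 nm, an intermediate one at 5.0 nm, and the value nearest the reference at 8.3 nm. These efficiencies average over all donors, including those far from a contact, so they will form an empirical calibration curve for this liposome geometry. Shortening relative to the reference will be read as FRET caused by DNA tethering.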